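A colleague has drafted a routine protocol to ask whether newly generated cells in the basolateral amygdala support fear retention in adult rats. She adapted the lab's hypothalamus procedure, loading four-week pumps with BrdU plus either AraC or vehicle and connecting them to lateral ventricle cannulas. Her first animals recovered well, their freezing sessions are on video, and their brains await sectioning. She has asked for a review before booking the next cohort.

Most people would first score the videos and, if the groups looked alike, conclude that new cells are unnecessary. That assumes the drugs reached the relevant progenitors. Ventricular BrdU and AraC act mostly beside the ventricles and appear to miss lateral tissue, even with weeks of pumping. Neither sparse staining nor intact memory would answer her question.

The evidence for this limit is only qualitative, so she should use the next cohort to test her nucleus directly. She should pump AraC or vehicle alone and give every rat daily intraperitoneal BrdU throughout, using the lowest dose that labels reliably and preserves growth, typically within 50–200 mg/kg.

Better labeling will not prove that the inhibitor arrived. She must also compute 1 − (mean AraC count ÷ mean vehicle count) in both the basolateral amygdala and the anteroventral periventricular nucleus. Suppression at both sites clears her to continue, and suppression at neither points to dose or delivery. If only the periventricular site responds, she should validate a local infusion or reconsider the target.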